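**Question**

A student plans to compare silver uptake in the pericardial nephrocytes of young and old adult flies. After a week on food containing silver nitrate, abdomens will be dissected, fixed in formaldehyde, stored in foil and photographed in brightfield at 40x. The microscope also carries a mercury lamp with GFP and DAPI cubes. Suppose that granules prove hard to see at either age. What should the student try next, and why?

**Model answer**

The assay treats visibility as a measure of quantity, although the stored material is photosensitive and has been kept dark. The appearance of such a material reflects the light it has received as well as its amount. Protecting it may simply preserve its least visible form.

In fixed larval garland cells, silver inclusions can be a weak yellow until UV turns them permanently brown, probably through reduction to metallic silver. Adult pericardial cells may behave similarly, though this needs testing. If they do, the student could wrongly conclude that little was taken up, and miss an effect of age.

Before changing the diet, the student should try deliberate UV exposure on a spare young, silver-fed specimen. It should be located in brightfield and photographed before exposure and after cumulative totals of 5, 10, 20 and 40 seconds through the DAPI cube. About 10 seconds works for garland cells with a 100 W lamp. Flies raised without silver need identical treatment, and should show no new brown granules.

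If only the silver-fed cells darken, the student should adopt the shortest time beyond which nothing changes. That dose must then be given to every field at both ages, including empty-looking ones, through unchanged optics and before the brightfield photograph is taken.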